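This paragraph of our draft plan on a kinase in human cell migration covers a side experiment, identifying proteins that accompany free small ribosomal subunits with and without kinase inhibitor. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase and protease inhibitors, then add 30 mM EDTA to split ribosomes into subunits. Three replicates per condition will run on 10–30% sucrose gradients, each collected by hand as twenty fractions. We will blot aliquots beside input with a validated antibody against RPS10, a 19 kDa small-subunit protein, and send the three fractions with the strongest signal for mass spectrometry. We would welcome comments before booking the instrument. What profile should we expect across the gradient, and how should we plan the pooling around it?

The textbook expectation is a single RPS10 peak in the upper to middle gradient, ahead of the soluble protein and short of the large subunit, with monosomes and polysomes gone. Pooling by that peak assumes that RPS10 stays on the particle after EDTA treatment.

Incomplete splitting seems unlikely, since 30 mM EDTA comfortably exceeds 10 mM magnesium. The inhibitors limit degradation, and the validated antibody makes a mistaken band unlikely. Hand collection may shift a peak by a fraction, which blotting each gradient would catch. None of this establishes that the marker remains bound.

That excess of EDTA also removes magnesium that folds the ribosomal RNA, so subunits loosen, sediment more slowly and can shed proteins. From my knowledge of ribosome structure, RPS10 sits exposed on the beak of the head and is incorporated late in assembly, which makes it a plausible protein to lose. Once free, a 19 kDa protein would barely enter the gradient. Your three strongest fractions would then be the top ones, full of soluble cytosol. They would yield a long, reproducible protein list, possibly with convincing inhibitor effects, that had little to do with subunits.

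Many ribosomal proteins do survive EDTA treatment, so release is a risk that I cannot establish from the recipe. My prediction, held with modest confidence, is substantial RPS10 in the first few fractions, with a weaker or absent peak at the subunit position. Even partial release could make the strongest-signal rule pick the wrong material.

Before booking, run one pilot gradient with and without EDTA, and compare the RPS10 blot with an RNA gel of the same fractions. Then pool each experimental gradient around its 18S RNA peak, avoiding the soluble top and the 28S peak. If RPS10 tracks 18S, your blot is an adequate guide. If EDTA moves it to the top, accompanying proteins may be stripped too, so omit EDTA and collect the native 40S peak, which also better represents subunits that were free in the cell.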